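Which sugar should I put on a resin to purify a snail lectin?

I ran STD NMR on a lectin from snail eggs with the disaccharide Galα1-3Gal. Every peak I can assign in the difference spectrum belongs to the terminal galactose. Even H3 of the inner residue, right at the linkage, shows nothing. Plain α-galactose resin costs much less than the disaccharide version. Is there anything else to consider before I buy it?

Buying on that spectrum could leave you one sugar short, with your lectin in the flow-through. STD in D2O does not directly see hydroxyl hydrogen bonds. An inner galactose can also bind through O4 and C6, whose nearby protons are crowded together, while its linkage H3 stays silent. How often this happens is unclear, so test your own protein.

Run your disaccharide, a linkage isomer such as Galα1-4Gal, and methyl α-galactoside separately. Keep the conditions identical, starting with 25–50 µM lectin, 2 mM sugar, 2 s saturation and 285–288 K.

- Binding by all three means that one galactose is enough, though perhaps with lower affinity.
- Binding by the original alone suggests that you need the inner residue and its linkage.
- Losing only the isomer points to steric hindrance.
- Losing only the galactoside points to extra contacts available with either linkage.

Negatives apply only at the concentration tested, and very tight binders can be silent too. Confirm with a competition assay, then choose your resin.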